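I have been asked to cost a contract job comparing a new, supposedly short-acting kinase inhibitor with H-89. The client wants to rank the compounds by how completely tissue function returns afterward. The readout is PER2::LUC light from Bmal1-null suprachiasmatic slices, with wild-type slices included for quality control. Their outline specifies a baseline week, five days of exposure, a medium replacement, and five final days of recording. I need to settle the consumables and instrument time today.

I need to quote for two replacements. After lengthy H-89 exposure, these mutants mostly stay arrhythmic until the second, so the outline could make a reversible reference drug look irreversible. Promptly recovering wild types would not warn me. I will keep the five-day recording, move every slice into fresh drug-free medium again, and add at least a week. The evidence is thin and says nothing about the new compound, so I will treat both arms alike and count slices showing repeated peaks after each replacement before ranking anything.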